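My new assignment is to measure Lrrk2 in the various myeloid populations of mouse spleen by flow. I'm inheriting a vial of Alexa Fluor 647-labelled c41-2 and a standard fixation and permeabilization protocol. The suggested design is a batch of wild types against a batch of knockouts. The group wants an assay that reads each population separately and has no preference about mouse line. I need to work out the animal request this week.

The request hinges on which mice will actually give a signal, and wild types won't. Their spleen cells are too poor in Lrrk2 for this stain, so I'd end up with two overlapping histograms despite having an antibody that detects the mouse protein. Adding animals would just give me more background readings.

WT-Lrrk2 BAC mice, JAX 012466, make extra unmutated Lrrk2 under its own promoter, enough to lift splenic myeloid cells above knockouts. I'll tune the stain on their live CD45-positive, CD11b-positive cells. Each staining day needs knockouts too, because my number for any population will be its BAC median minus its knockout median. My figures must say overexpression, as I can't assume that ordinary mice share the pattern. If someone later wants endogenous amounts, I'll try blotting with N241/34.

I still want a small check before the big order: two wild types, two knockouts and a BAC spleen, stained together across antibody dilutions. I'll request those now, and order the BAC and knockout cohort once the BAC cells stain cleanly.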